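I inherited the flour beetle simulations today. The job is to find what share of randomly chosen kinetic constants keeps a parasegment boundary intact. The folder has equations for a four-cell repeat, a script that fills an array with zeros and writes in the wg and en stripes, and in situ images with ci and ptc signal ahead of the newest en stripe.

Those images contradict the array. If I make CN accumulate from nothing, en gets a window to fire in the wrong cells, and I could lose most of my viable sets.

I need a fresh background for every set. I'll fix EN and HH at zero and root-solve the five steady-state equations for ci, CI, CN, ptc and PTC, checking that different guesses agree. The answer goes into all three non-en cells, while the en cell keeps its zeros. I don't know the gain for beetles, so I'll also run the old script on those sets and report both.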